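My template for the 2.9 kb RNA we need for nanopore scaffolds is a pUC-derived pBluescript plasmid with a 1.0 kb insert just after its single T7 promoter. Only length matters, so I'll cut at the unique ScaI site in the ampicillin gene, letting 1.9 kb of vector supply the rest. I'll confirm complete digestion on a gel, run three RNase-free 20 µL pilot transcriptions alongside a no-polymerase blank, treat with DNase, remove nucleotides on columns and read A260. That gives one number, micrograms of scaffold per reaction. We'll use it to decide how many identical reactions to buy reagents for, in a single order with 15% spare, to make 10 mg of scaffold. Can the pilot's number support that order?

I need the A260 to measure RNA, the pilots to represent production, and the RNA to be 2.9 kb long. DNase, columns and the blank cover leftover template and nucleotides. Production uses identical reactions, so triplicates give me a fair yield and its scatter.

Length is less secure. A single promoter and complete ScaI digestion define the run-off product, and RNase-free handling limits degradation. But the polymerase still has to reach the end, and I've been treating 1.9 kb of vector as neutral filler. What is actually in it?

In pBluescript, T7 transcription runs through the cloning site, past the lac promoter region and across the pUC origin before reaching ScaI. That origin encodes RNA I, which ends in a hairpin and a run of U residues, and I'd be transcribing it in the same direction. T7 polymerase can stop at terminators of this kind. This one lies roughly 1 kb into the vector, so I have a specific reason to expect some product near 2 kb alongside the scaffold.

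Would anything planned reveal that? My gel examines only DNA. The columns would retain a 2 kb RNA, A260 would count it, and all three pilots could agree closely.

Could the spare absorb it? An extra 15% covers me only if at least 87% of the RNA mass is full length. If, say, a third of the transcripts stopped at 2 kb, that fraction would be about 74%, and my order would yield about 8.5 mg. I don't know the real termination frequency, so I can't assume the margin is enough.

The A260 number alone can't support the order. I'll run the pilot RNA on a denaturing gel, multiply the A260 yield by the mass fraction at 2.9 kb, and size the order from that corrected yield.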